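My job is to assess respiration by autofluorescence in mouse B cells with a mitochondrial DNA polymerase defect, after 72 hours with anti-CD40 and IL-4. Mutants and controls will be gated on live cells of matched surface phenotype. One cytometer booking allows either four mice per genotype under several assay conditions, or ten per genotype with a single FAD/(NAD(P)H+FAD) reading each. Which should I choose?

Extra dead cells in the mutant cultures would be the obvious concern, but the live gate deals with those.

What bothers me is using one snapshot to judge a chronic condition. The meaning of that snapshot comes from sudden perturbations, and cells that grow up with a fault probably rearrange their metabolism around it.

Sudden respiratory block raises NADH and lowers the ratio. Activated B cells with faulty mitochondrial DNA replication can instead miss nearly the whole activation gain in NAD(P)H, giving a higher ratio with less respiration. Ten mice could then make me very confident that the mutants respire better. Results elsewhere are mixed, so I can't simply invert the rule either.

I'll take four mice and establish the direction myself. Each will supply resting and activated cells, equilibrated for 45–60 minutes in glucose-free and glucose-containing media. I'll record both signals, add roughly 10 µM oligomycin after titrating it, and follow NAD(P)H until it levels off. If controls climb while activated mutants start near resting values and barely move, their high ratio points to defective respiration, and I'll verify that by measuring oxygen consumption.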